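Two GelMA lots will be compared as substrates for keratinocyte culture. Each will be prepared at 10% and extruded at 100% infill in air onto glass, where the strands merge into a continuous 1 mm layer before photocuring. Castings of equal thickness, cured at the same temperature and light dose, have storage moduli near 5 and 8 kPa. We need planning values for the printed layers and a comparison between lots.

The strands merge on bare glass, with no support particles around them. Softening of tenfold or more is a concern when GelMA is deposited within a gelatin microparticle bath, whose particles are thought to leave voids as they melt. That source of voids is absent here, so no bath correction will be applied.

We will use 5 and 8 kPa as starting estimates. Routine rheometry on three independent print batches per lot will provide the final values, and we will report the difference between lots with a confidence interval.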